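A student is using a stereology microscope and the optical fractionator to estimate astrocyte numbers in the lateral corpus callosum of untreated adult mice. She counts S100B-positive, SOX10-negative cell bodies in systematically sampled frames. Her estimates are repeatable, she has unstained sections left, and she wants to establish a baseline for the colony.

**Does unbiased sampling guarantee the right total?**

No. In this location, a third or more of GFAP-positive astrocytes may lack S100B, and extra counting frames cannot reveal them.

**How can she tell whether her mice are affected?**

That estimate has thin support, so she should co-stain GFAP, S100B and SOX10. Among SOX10-negative cells showing either astrocyte marker, she calculates the fraction each detects.

**What should decide her counting stain?**

She should favor the one that detects the most astrocytes in those lateral fields, even if its cells are harder to score.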